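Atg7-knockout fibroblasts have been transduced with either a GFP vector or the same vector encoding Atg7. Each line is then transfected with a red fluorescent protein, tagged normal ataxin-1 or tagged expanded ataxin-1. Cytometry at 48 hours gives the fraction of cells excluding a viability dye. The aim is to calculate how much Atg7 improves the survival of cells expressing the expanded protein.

A living cell has survived successive hazards. Let r be survival with reagent alone, e the factor contributed by expressing a control protein, and m the expanded protein's additional factor. Then:

V(reagent) = r

V(control) = r × e

V(expanded) = r × e × m

Dividing expanded by control leaves only m. Yet defective proteostasis can lower e, so any rescue acting there cancels out.

Therefore, measure DNA-free reagent wells for each line and divide every construct by them. Controls yield e, and expanded ataxin-1 yields e × m. Compare both between lines before interpreting m alone.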